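Dear colleague,

Nuclear isolation is supposed to deliver intact nuclei for sequencing, usually with detergent. Frozen shrimp digestive gland, however, sheds its nuclei simply by thawing in buffer, and detergent can wreck them, probably because they are already unprotected. Seeing few, one is tempted to treat the tissue more harshly.

What carries over to other work is that too little treatment and too much can both leave you empty-handed. That brings me to your plan.

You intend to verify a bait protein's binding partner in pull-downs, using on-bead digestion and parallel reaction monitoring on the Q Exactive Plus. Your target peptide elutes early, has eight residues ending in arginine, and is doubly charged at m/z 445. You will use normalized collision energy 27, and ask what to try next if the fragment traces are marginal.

You too would be judging a disruptive step by its yield, which cannot tell product never released from product released and then spoiled. Your collisions are the detergent and your fragments the nuclei. Turning up the energy could erase the evidence for a real interaction.

The shrimp cannot tell us which way to move, but experience with this instrument does. Short peptides of your kind usually give their strongest fragments at a direct collision energy of 10–12, probably because they come apart very easily. Your setting converts to about 22, so trimming a few units won't suffice.

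Take a synthetic standard straight down to 10, the minimum, then work upward in twos until its signal clearly weakens. Don't distrust the series if the first injection wins. Note that the maximum is at the instrument limit, and repeat the pull-down measurement at the best energy for a fragment that is clean in your digest.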